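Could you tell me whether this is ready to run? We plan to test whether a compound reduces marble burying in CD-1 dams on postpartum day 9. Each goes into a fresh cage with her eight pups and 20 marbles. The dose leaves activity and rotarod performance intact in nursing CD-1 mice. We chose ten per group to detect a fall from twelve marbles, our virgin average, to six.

Most people would ask about sedation, but your motor data come from the right animals and cover that.

I'm more concerned that your expected range comes from one kind of subject and will be applied to another. Such a forecast quietly assumes that the newcomers behave like the originals. Colloid chemists meet this when they scale a bead-clumping dose from long polymers to short ones. Short chains need far more than predicted, possibly because they slip into the beads' coating, and a whole trial series can show nothing.

Your design likewise assumes that mothers have six marbles to lose. If they don't, an effective compound will look useless. C57BL/6J dams with pups bury only about one of 20, even in a fresh cage. For CD-1 that is a suspicion, so check before starting.

Pilot untreated dams with and without their litters. For separation, keep the pups warm in another room, give the dam 30 minutes on 5 cm of sawdust, then allow 20 minutes with the marbles. If only separated dams bury freely, run the experiment that way, with about 16 × (SD / expected difference)² per group. Confirm the effective dose in mothers too, because repeated low-dose citalopram can nearly abolish burying in separated C57BL/6J dams without affecting virgins.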